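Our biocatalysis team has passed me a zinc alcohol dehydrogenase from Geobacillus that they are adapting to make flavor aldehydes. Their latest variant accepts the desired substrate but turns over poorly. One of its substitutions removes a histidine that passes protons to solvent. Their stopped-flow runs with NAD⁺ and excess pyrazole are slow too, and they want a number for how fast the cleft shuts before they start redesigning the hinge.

Before anyone touches the hinge, I need to know whether the slowness belongs to pyrazole. After binding, it has to lose a proton and bond to NAD⁺. Without the histidine, that first-order chemistry could set the pace at any pyrazole concentration.

So most of my protein goes to two other traps: trifluoroethanol, which ionizes without making an adduct, and caprate, already an anion. If the cleft shuts before they bind, one pair of closing and reopening constants must serve all three.

First I'll confirm that they bind this bacterial enzyme and that its tryptophan emission responds (295 nm in, 320–340 nm out). The approach has little testing behind it, so I cannot assume it transfers.

Next I'll shoot enzyme against premixed NAD⁺ (A) and trap (L), varying both, with the parent enzyme alongside. I can borrow liver-enzyme starting conditions of 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, then adjust.

The rates go into k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). An undefined K_ia term gets dropped, and no dependence on trap means a plain hyperbola. I'll tabulate variant-to-parent ratios of k_lim and k_lim/K_A. A collapse with pyrazole alone would undercut the hinge idea, whereas matching slow rates across traps would vindicate the team's assay.

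For a cross-check, I'll repeat the shots under nitrogen in barely buffered sodium sulfate with 10 µM phenol red, reading 559 nm. If a pyrazole-only slow phase tracks proton release and quickens at higher pH, deprotonation is the likely bottleneck.

Finally, I won't just quote k_lim. I'll numerically integrate the mechanism and fit all the quickest trap's traces together, with one fluorescence factor per enzyme species, then see whether the implied dissociation constants match steady-state ones. The team gets model-dependent estimates, with a warning that even this trap could be holding the rate back.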